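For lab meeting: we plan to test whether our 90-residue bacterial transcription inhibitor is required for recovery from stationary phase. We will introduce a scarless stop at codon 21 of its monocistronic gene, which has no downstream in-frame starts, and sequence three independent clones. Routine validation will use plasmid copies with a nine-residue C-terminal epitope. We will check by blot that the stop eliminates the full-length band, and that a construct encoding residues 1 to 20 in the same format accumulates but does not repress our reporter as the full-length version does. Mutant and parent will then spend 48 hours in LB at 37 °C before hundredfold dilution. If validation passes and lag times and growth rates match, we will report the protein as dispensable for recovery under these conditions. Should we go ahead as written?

Matching recovery would show dispensability only if the mutant really lacks the protein's activity, so I need to consider how activity could survive.

Restarted translation is unlikely without downstream in-frame starts, and polarity is not a concern in a monocistronic gene. Three sequenced, independent clones make a chance suppressor an unlikely explanation. Substantial readthrough should appear on the plasmid blot, although a trace could escape it.

That leaves the first 20 residues, which the mutant still makes. A peptide that short could inhibit transcription if it contains the binding segment. The fragment control appears to settle this, but is it the same molecule? The chromosome produces 20 residues ending in a free carboxyl group, whereas the plasmid produces 20 + 9 = 29 residues, nearly a third of them tag. An epitope directly beside a binding segment could block it or mask a terminus needed for binding.

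Does repression by the tagged full-length protein reassure me? Not much, because there the tag is 90 − 20 = 70 residues farther along. Accumulation shows that the tagged fragment is present, but not that it behaves like the untagged one. Plasmid overexpression might reveal weakened activity, but need not overcome a blocked interaction. Every validation step could therefore pass while the mutant retains a working inhibitor.

I could test an untagged fragment, but a negative result would be hard to interpret without a way to confirm accumulation. Removing the coding sequence takes about the same work as introducing the stop, and eliminates both the fragment and readthrough.

So I would not go ahead as written. I would make a scarless deletion of the coding sequence, sparing any overlapping regulatory elements, and run the same recovery comparison on three sequenced clones. I think the fragment is more likely inactive than active, but I am confident that the planned validation cannot establish it.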